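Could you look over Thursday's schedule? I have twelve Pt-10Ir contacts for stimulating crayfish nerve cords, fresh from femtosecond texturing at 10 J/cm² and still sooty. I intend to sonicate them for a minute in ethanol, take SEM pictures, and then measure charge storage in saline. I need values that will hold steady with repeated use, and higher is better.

Book the SEM first, and clean with CO₂ snow instead. That minute of sonication can tear 5–10 µm structures from your pillars, cutting charge storage and capacitance while leaving a handsome surface. Snow stabilizes about equally well and generally keeps more of both, although it can take 2–4 µm pieces.

Secure each contact, spray at roughly 30° to the stage, and revisit the exact spots you imaged. Use the gentlest exposure that lifts the nanoparticles. Leave three contacts uncleaned for comparison during saline cycling. Durability in tissue is untested, so recheck after use.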